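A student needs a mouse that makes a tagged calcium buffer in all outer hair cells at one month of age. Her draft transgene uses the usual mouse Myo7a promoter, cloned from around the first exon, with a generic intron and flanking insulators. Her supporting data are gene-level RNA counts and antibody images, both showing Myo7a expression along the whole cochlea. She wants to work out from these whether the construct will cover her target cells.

Begin with what each measurement collects. A gene with several transcription starts makes several transcripts, and gene-level counts pool them:

Total = canonical transcript + other transcripts.

Antibodies similarly pool the proteins. Her fragment, however, follows only the first term:

Canonical transcript = total − other transcripts.

A high total thus sets only an upper limit. In outer hair cells, the canonical term dwindles from apex to base, where another start apparently supplies nearly everything. She should expect strong expression in inner hair cells, weak expression in apical outer hair cells and essentially none in basal ones. This native gradient persists at one month, and her intron and insulators are unlikely to alter it.

It follows that she must change promoters. One choice is CAG, a loxP-flanked stop, the buffer's coding sequence and polyA, activated by Gfi1-Cre. The suspected second start, about 10 kb downstream, is not a validated promoter.

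The replacement also needs testing. At one month, she should image every turn identically, score inner and outer hair cells separately, and report the fraction tagged and tag intensity divided by MYO6, which is stable along the cochlea.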